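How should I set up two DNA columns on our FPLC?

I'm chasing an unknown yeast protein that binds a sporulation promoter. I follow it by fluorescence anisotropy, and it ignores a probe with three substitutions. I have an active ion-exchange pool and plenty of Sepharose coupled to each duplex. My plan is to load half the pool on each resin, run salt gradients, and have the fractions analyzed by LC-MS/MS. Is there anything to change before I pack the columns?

**Accepted answer**

Pack four columns, two of each resin, with matched DNA loading. Your pool still contains many proteins that stick to any DNA, so a single pass may give a huge list with no obvious winner. Your protein can also bind the mutant resin weakly, and you would lose it by striking out the control's hits.

Bring the pool to binding conditions with titrated poly(dI-dC). Run half through a mutant column and load its **flow-through onto a fresh wild-type column**. Run the rest through a wild-type column and load that **flow-through onto a fresh mutant column**. The upstream columns soak up sticky proteins, and the upstream wild-type column also takes your factor out of the control.

Assay both intermediate flow-throughs. Activity should pass through mutant resin and mostly disappear on wild-type resin. This approach has a thin track record, and it won't work if mutant resin retains much activity or the protein dies during two passes.

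Wash and elute only the downstream columns, identically. Compare the active fraction with its control counterpart, ranking enriched proteins by spectral counts and distinct peptides. Then test the leaders for binding, individually and combined.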